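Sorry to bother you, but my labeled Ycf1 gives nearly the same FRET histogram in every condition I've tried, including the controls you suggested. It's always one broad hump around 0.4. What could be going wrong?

When even the controls don't move, my first suspicion is that most of the molecules you're imaging are inactive. The quickest check is to look through about 50 individual traces, which should separate these possibilities:

- Steady traces at different levels suggest damaged or nonspecifically labeled protein. Compare ATPase activity before and after labeling, test labeling on protein lacking the sites, and keep detergent in every wash. Ycf1 also depends on regulatory domain phosphorylation, so check that on a phosphoprotein gel.
- Multiple bleaching steps or unusually bright spots indicate aggregates or crowding. Repeat gel filtration, dilute, and confirm that a lane without streptavidin or capture antibody stays nearly empty.
- Dim, noisy traces could be hiding two states. Increase the signal, correct for background and donor leakage, and exclude frames after bleaching. A DNA standard should give a narrow peak with the same analysis.
- Rapid anticorrelated flicker suggests that you're averaging over transitions, so try 10 to 25 ms frames.

If the protein is active and the traces are clean, the dye separation probably changes too little. Model the dyes on open and closed structures, and pick sites predicting a FRET change of at least 0.2.

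For the next session, just compare apo with a catalytic glutamate mutant preincubated in 5 mM MgATP, keeping ATP in the imaging buffer. Get those two apart before adding other conditions.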